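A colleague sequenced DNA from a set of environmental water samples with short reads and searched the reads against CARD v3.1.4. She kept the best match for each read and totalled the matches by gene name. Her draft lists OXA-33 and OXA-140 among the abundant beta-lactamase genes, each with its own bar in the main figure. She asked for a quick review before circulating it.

Tallying best matches treats every database name as a separate gene, and these two are not separate. In this release, OXA-33 (768 bp) and OXA-140 (705 bp) are shortened copies of OXA-4 (831 bp), identical to it over their lengths. Tied reads scatter among the names, which inflates richness and splits abundance.

The most important revision is to align the reported references against their whole family, comparing length as well as identity. Any entry wholly contained in a longer allele should be merged with it. That makes OXA-4 the candidate, however few reads carry its label. Calling the gene OXA-1 because that relative is better known would discard the evidence.

She should then repeat the search with ties retained and report the ambiguous fraction. To confirm the allele, she should assemble each sample, compare complete predicted genes with full-length references, and map reads back to check the distinguishing positions. Each read counts once toward the full gene.

Until then, the figure needs one bar, described as an OXA-1 family gene, probably OXA-4, detected through OXA-33 and OXA-140.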